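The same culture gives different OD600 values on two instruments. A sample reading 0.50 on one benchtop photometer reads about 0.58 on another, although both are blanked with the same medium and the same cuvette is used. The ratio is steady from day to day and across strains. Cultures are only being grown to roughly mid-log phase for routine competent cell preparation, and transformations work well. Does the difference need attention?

No, this is normal, and neither instrument is likely to be faulty. OD600 mostly measures light scattered by the cells, and photometers collect different amounts of that light depending on their aperture and the distance from cuvette to detector. Blanking cannot remove the difference, and a steady 16% is unremarkable.

Since your transformations work well, keep harvesting at your usual reading and note in the protocol which instrument it refers to. If you need to swap, multiply the first instrument's target by 1.16, so that 0.40 becomes about 0.46 on the second.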